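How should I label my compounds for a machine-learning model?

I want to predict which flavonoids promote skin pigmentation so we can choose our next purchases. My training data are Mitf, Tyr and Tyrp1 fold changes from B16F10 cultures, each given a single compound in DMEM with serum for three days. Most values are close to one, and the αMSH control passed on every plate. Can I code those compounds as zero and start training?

Coding unchanged expression as inactive is customary, but it lumps inert compounds together with potentiators. In skin, keratinocytes release αMSH and other signals that a compound can enhance. Your cultures lack that input, and your control only shows that the cells respond when given hormone. The model could learn to steer you away from useful molecules.

Fix the labels first. Find the highest αMSH concentration that leaves your cells at baseline, starting around 0.2 nM. Rerun the negatives at non-toxic doses with that amount added at the same time, and calculate 2^(−ΔΔCt) at 72 hours relative to the low hormone dose alone. Check that dose-dependent hits also raise tyrosinase activity and melanin. Co-culture with HaCaT keratinocytes is another option, although it needs mouse-specific primers and may be less sensitive.

Then label compounds as direct inducers, potentiators or negative in both conditions. Anything not rerun should have a missing value for potentiation.

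The evidence is too thin to predict how many labels will change, so retest a chemically varied subset first. Even corrected labels describe mouse cells and do not establish activity in human skin.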